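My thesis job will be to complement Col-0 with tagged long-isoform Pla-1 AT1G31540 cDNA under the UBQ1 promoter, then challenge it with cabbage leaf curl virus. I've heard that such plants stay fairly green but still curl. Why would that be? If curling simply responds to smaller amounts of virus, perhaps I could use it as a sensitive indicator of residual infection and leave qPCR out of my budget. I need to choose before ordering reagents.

The pattern is known, but its cause isn't. With this construct I should expect much less yellowing, roughly tenfold or greater reductions in viral DNA for the first two weeks, and nearly ordinary curling. A lower virus requirement for curling is one possible explanation, and it has not been demonstrated. I therefore have no basis for converting curl into an amount of virus.

That settles the budget, because I need a direct measurement to distinguish partial resistance from tolerance. Falling back on the combined mapping score wouldn't help either, since curling alone would hold a green plant at 3.

I'll rate yellowing and curling individually from 1 to 5 on days 10, 14 and 28, testing each against infected empty-vector plants by Mann–Whitney. Mocks will show whether the transgene causes curling by itself. On days 8 and 14, I'll measure viral copies per picogram of DNA in young leaves and apices. My criterion will be less virus and at least one reduced symptom in independent lines. I'm ordering the qPCR reagents.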